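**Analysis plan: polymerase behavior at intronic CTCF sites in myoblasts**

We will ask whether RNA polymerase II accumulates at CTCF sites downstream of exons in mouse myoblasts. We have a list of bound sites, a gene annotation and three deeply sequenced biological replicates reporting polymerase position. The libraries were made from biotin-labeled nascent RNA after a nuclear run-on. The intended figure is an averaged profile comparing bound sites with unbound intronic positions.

The natural first move is to average the signal around the bound sites and compare it with matched unbound positions, and we will do exactly that. Such a comparison can mislead in ChIP-seq, where accessible sites may yield two to three times as much DNA from sheared chromatin before immunoprecipitation. Our reads come from run-on RNA. Their abundance does not depend on recovering chromatin fragments, so division by chromatin input has no role here.

1. We will align all replicates identically, retain uniquely mapped reads, and count each once at the position of the RNA's 3′ end, keeping the strands separate.
2. We will use expressed genes and exclude sites near transcription start sites, gene ends or overlapping transcription units, including transcribed enhancers. Poorly mappable positions will be masked.
3. Each bound site will receive an unbound partner in the same transcript, at the same distance from the corresponding splice site.
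4. We will orient windows in the direction of transcription, bin the sense-strand reads, and scale them by each gene's body density so that highly expressed genes do not dominate. We will then plot both averages for every replicate.
5. For each window, we will subtract the signal in two flanks from that in a central region of the same total width. We will compare this score between partners and assess significance by repeatedly swapping labels within pairs, swapping all pairs from one gene together.
6. We will confirm that the libraries show the familiar promoter-proximal peak.

A reproducible sense-strand peak confined to bound sites will be reported as local accumulation of engaged polymerase, consistent with pausing. A flat profile will be reported as no detectable average pausing, which leaves open pausing at a few loci.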